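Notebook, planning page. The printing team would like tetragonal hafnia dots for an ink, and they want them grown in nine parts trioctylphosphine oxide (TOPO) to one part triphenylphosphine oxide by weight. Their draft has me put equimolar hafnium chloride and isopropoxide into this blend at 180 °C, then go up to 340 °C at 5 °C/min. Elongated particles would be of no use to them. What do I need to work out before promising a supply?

In plain TOPO, that ramp makes monoclinic rods. Dropping the premixed powder in at 340 °C instead makes roughly 4 nm dots, tetragonal as judged by diffraction. I cannot assume the blend behaves alike, but if it does, the draft makes useless particles.

I will run one ramp and one addition at 340 °C, with identical reagents and hold times and a logged internal thermocouple. The hot addition needs vigorous stirring, argon counterflow, a shield and the hood. I will take the phase from X-ray diffraction and image gently, since a strong electron beam can turn dots monoclinic.

Reading this, my benchmate asks, "Does anybody actually know why the starting temperature matters?"

The cause is unsettled. Hot addition might bypass cooler nucleation that favors rods, leaving small crystals whose surface energy stabilizes the tetragonal form. It might instead drive off volatile ingredients and alter the chemistry. My choice does not depend on which is true. If both batches are dots without monoclinic peaks, I keep the ramp. If only the hot batch is, I adopt hot addition.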